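To show that a protein reaches the mycobacterial surface, one needs a control that cannot export it. Mutating its secretion motif can stop release into the medium, yet leave the signal in surface extracts intact, for unresolved reasons. Real signal then passes for background. More generally, a control that is negative by one measure may be fully positive by another.

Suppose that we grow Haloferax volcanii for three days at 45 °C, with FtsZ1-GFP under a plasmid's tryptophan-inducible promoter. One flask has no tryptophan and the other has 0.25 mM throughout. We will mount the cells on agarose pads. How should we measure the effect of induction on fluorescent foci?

Here too, the control keeps its machinery, and any remaining activity may satisfy a yes-or-no test. The uninduced flask corresponds to the motif mutant, although the mechanism differs: this promoter leaks in stationary phase, and a little polymerizing protein probably suffices for a spot. Counting positive cells could suggest that tryptophan does nothing.

Both cultures can show foci equally often, but uninduced spots are multiple, small and roughly ten times dimmer. Record number, size and intensity at common, unsaturated settings, alongside plasmid-free cells. Then dilute and image at 0, 6, 12 and 18 hours. Uninduced spots clear by about 12 hours. Single bright foci that persist under induction are probably aggregates, so reduce or shorten the induction.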